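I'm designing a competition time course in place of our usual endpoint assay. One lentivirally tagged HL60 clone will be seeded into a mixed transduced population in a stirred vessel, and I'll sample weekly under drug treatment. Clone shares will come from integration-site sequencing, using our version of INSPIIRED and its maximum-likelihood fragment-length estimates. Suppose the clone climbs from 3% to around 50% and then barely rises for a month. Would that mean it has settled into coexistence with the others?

Most people would first fit a growth curve to those estimates and trust the plateau because they are already corrected. But in HL60, corrected shear-length counts can report about half for a clone that really makes up three quarters, probably because large clones exhaust the available fragment lengths. Your clone could still be gaining ground.

1. At each time point, divide the clone's raw reads by the reads at all sites. A read fraction well above the shear-length fraction suggests saturation or PCR bias.
2. Find out which count is closer. Blend single-copy clone DNA, ideally from this competitor, with polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng. Add a point near 30%, since your curve crosses a range that needs its own check.
3. Check that the denominator is complete. The 95% BLAT identity cutoff can almost remove an occasional site, including a big rival. Refilter your alignments at 95%, 80% and no cutoff, and examine anything that jumps.
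4. Compare with IS-Seq, because stable results clear only the cutoff, and a passing control clears only its own site. If a site is being lost, adopt IS-Seq intact, with its own libraries, BWA, a mapping-quality threshold of 0, exact matching of the first three genomic bases, the optional 60 bp minimum match and 7 bp merging. The better recovery belongs to that combination.
5. Redraw the late part of the curve as the clone's linker unique molecular identifiers (UMIs) divided by all UMIs. Raw reads are the second choice, as uneven amplification can bias them. Both are much nearer the truth at 50–75%, although you should allow for a shortfall of up to about ten percentage points. Keep shear lengths for the early 1–10% samples, where they usually outperform UMIs.

Argue for coexistence only if the UMI curve also flattens while your mixtures show that it can separate 50% from 75%. If it keeps climbing, report continued expansion.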